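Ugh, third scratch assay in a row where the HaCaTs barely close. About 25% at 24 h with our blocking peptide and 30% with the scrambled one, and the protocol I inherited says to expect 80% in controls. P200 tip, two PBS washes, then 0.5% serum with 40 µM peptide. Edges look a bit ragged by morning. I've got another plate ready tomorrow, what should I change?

My best bet is that 0.5% serum is too lean for your HaCaTs, since both arms are slow. But without a peptide-free control, you can't exclude both peptides or their solvent being toxic at 40 µM.

Use tomorrow's plate to separate these. In triplicate, run medium alone, vehicle, scrambled and blocking peptide in 0.5% serum, then the same four in 2%. Add 10% serum or 10 ng/mL EGF as a positive control, dropping the blocking peptide if wells are short.

1. If medium alone is slow but extra serum or EGF rescues it, the cells need more stimulus. Use the lowest serum giving about 60 to 80% closure. If proliferation becomes a concern, pretreat with mitomycin C at 5 to 10 µg/mL for 2 hours and wash it out.

2. If medium alone closes but scrambled doesn't, suspect the peptide preparation, or the solvent if vehicle is also slow. Keep DMSO at or below 0.1%, check that the medium doesn't yellow on addition, and try 5, 10 and 20 µM. If toxicity persists, try a new lot or acetate salt in place of TFA.

3. If edges are lifting straight after washing, the sheet is being damaged. HaCaTs tend to peel, and calcium-free PBS loosens them further. Scratch a just-confluent monolayer in one light stroke, then wash once with warm medium down the wall.

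4. If even the positive control stalls with intact edges, test for mycoplasma and thaw an earlier passage.

Look closely at those ragged edges in the morning. Flat cells fanning into the gap are migrating normally, whereas rounded, bright cells suggest injury. Mark the plate underside and image the same fields at 0, 8, 24 and 48 hours, comparing wounds of similar starting width, since wider ones give lower percentage closure.

If scratching keeps tearing the sheet, switch to silicone inserts. Also ask whether the inherited 80% was really measured in 0.5% serum.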